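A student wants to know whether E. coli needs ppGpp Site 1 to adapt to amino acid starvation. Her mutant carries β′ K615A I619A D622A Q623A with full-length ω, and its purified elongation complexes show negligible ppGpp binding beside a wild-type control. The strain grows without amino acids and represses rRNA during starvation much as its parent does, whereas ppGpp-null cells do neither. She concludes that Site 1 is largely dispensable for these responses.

**1. When can a mild Site 1 phenotype mislead?**

It can mislead when the allele spares guanine recognition and may still bind ppGpp. The traditional β′ R362A R417A K615A, ωΔ2–5 allele spares those contacts and understates the site's role in damage survival.

**2. Does that concern apply to her strain?**

It does not. Her substitutions remove guanine recognition, and binding is lost in the elongation complex.

**3. What should she report?**

She should report her conclusion as it stands. The site is disabled and both responses persist, so they do not require it.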